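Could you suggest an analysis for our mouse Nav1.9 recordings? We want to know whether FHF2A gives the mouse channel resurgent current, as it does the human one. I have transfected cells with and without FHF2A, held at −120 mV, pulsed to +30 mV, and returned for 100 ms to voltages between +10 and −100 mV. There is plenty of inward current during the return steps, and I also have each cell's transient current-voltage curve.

Look in the first few milliseconds. Human Nav1.9 resurgence peaks near 2 ms, while a slowly growing, persistent component needs no FHF and is probably window current. A whole-step maximum confuses them.

1. Check the mouse timing by overlaying normalized traces and finding an early hump unique to FHF2A cells.
2. Set one measurement window after control tails fade and before the slow component develops.
3. Express its largest leak-subtracted inward current as a percentage of peak transient current.
4. Report late current separately. Using it as a baseline would erase real resurgence.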